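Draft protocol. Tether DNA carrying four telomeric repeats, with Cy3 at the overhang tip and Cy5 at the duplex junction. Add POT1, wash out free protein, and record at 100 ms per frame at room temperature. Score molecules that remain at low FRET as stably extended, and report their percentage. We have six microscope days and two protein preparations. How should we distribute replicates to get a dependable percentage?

Comments. Every planned replicate watches the moving end from the same landmark. Repetition reduces scatter, but movement toward some other spot is underreported each time, so the estimate can become precise while staying wrong.

Here the landmark is Cy5. A POT1-bound tip can swing nearer to a site within the duplex than to the junction, leaving only a modest rise in FRET. Such molecules may be scored as extended, inflating your percentage on all six days.

Low FRET from this pair does not rule out a loop. Shifting the acceptor four or five base pairs carries it about 1.5 nm along the helix and almost to the opposite face, enough to expose much larger excursions. Settle the position before replicating:

1. Prepare tip-labeled constructs with Cy5 at the junction and roughly four and eight base pairs inside.
2. Spend two days comparing them under identical conditions, including bare DNA and bound baselines.
3. Inspect hundreds of traces apiece, and report each dynamic fraction.
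4. Give each protein preparation two remaining days, using the construct with the widest reproducible FRET range.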